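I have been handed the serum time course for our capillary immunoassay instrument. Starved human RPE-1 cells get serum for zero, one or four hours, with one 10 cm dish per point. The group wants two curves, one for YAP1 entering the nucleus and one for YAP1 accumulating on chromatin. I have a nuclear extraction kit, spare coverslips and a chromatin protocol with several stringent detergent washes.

The kit should do for my first curve, provided it agrees with immunofluorescence. The second worries me. Those washes could remove YAP1 while sparing histones, and changing the detector cannot recover discarded protein.

I need extra dishes, crosslinked while intact. I'll rinse them, add 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature, and quench for 15 minutes with 180 µL of 1 M Tris pH 8.0. After rinsing, I can use detergent lysis buffer containing 6 M guanidine to clear background, pellet the chromatin, and rinse it five times with PBS. Only then will I sonicate in sample buffer with DTT and heat at 70°C for 10 minutes to cleave the links. I must check that buffer's compatibility with the capillaries.

The evidence is mostly qualitative westerns, and nobody knows why labs see different losses. My pilot therefore needs a DSP-free dish, matched staining, and checks for actin depletion and H3 retention. I'll also test release by micrococcal nuclease before calling pelleted YAP1 bound.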